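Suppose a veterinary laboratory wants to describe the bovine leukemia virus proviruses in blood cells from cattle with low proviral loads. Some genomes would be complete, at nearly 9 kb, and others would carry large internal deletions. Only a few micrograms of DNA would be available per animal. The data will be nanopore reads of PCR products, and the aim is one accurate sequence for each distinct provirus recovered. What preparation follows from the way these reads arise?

Begin with rarity. A scarce template can be lost before it is labeled, so copy it first. Pre-amplify 500 ng with LongAmp Taq and outer primers for six cycles, then clean up.

Individual reads contain errors, so reads from the same molecule must be recognizable. Add unique molecular identifiers (UMIs) and universal tails to both ends in two cycles with nested primers, and clean again.

Now consider amplification. After n cycles at efficiency e, each molecule gives (1 + e)^n copies. The ratio of short to long products therefore changes by [(1 + e_short)/(1 + e_long)]^n. This seems to demand size fractionation, with its loss of material. However, the formula does not tell us how much the efficiencies differ, and it leaves out cleanups. For HIV-1 proviruses, four ten-cycle rounds with cleanups yield enough DNA for nanopore sequencing and retain bands from 700 bp to 10 kb. Splitting may restrain short products, although long extensions and size-selective cleanup could be responsible instead.

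For the bovine target, the schedule must therefore be chosen by measurement. Divide a tagged sample containing known long and short templates. Using universal primers and ten-minute extensions at 65°C, give one half 40 continuous cycles and the other four rounds of ten. Between rounds, clean with 1.0× beads and transfer 10 µl of a 30 µl eluate into fresh mix.

The analysis then undoes the copying. Group reads by UMI pair, reject chimeric pairings, and build consensuses from at least 15 reads. Because copying preceded tagging, one provirus has several UMIs, so merge similarly sized sequences above 99.5% identity, which may also join close relatives. Read counts cannot give abundance, and only recurrence in independent reactions shows multiple original copies.

Finally, compare the two halves for yield and bands. Adopt 40 continuous cycles if they give enough DNA with long products, adopt four rounds if only those do, and try limiting dilution first if both fail.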